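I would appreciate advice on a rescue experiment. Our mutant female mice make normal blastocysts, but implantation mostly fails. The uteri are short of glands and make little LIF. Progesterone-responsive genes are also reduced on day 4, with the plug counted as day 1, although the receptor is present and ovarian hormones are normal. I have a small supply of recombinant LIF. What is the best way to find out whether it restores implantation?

Give the LIF when your mutants are ready for it, which may be day 5. The customary day 4 dose copies the natural pulse, but it only works on a primed uterus. A blunted progesterone response can delay priming without abolishing it, making an early dose look like proof that rescue is impossible.

First, locate the window without using any protein. Measure Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants against day 4 controls. Low progesterone targets and high Ltf that subsequently normalize indicate a delay. Normal hormones, receptor levels, Msx1 or proliferation do not rule one out. If the targets never come up, waiting probably will not help.

Second, treat on the day of closest resemblance. For a one-day delay, use 50 µg LIF intraperitoneally at 09:00 on day 5, with blue dye and collection on day 6. That is also the best choice if you have one attempt and cannot profile. The schedule derives from a single mutant line, however, so profile if you can.

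Third, collect vehicle-injected mutants on that same day, because some may implant by themselves. Verify COX2 staining around the embryos. Add a day 4 LIF group only if your supply permits.

Fourth, judge decidualization separately, comparing day 7 rescued mutants with day 6 controls so that the sites are equally old. You may see a full set of sites yet find reduced Bmp2 and Wnt4, with vessels inside the normally avascular primary decidual zone.

Fifth, if that happens, use induced diapause to ask whether more time under progesterone corrects it. Ovariectomize both genotypes on the morning of day 4. Give 2 mg progesterone subcutaneously each day from day 5 through collection, and on day 9 add 25 ng estradiol subcutaneously and 50 µg LIF. Examine attachment on day 10 and decidualization on days 11 and 13. Even complete recovery at these stages leaves survival to term untested.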